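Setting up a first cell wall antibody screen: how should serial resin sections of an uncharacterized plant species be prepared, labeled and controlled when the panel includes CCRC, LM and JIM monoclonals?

Fix 1 to 2 mm pieces under vacuum in 4% formaldehyde with 0.5% glutaraldehyde, dehydrate in ethanol and embed in LR White without osmium. Collect consecutive 0.5 to 1 µm sections on coated multiwell slides, one antibody per well, staining occasional sections with toluidine blue for orientation.

Block in 3% BSA/PBS for 30 minutes, apply primaries at 1:10 for two hours, then fluorescent secondaries at 1:200 for one hour, washing three times after each. Ordinary PBS is fine, but the 500 mM NaCl in many CCRC protocols may weaken LM and JIM binding. If following one, give these antibodies separate slides, with 100 mM NaCl for washes and antibody dilutions. CCRC antibodies need anti-mouse, while LM and JIM need anti-rat. Choose secondaries recognizing heavy and light chains, since many primaries are IgM. Counterstain with Calcofluor and mount in antifade.

Include no-primary controls for both secondaries, an unstained section for autofluorescence, and Arabidopsis stem as a positive control, and repeat on three plants. Retest hemicellulose negatives after sodium carbonate and pectate lyase treatment, because pectin can mask them.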